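Deleting an inhibitory receptor subunit from adult mouse hypothalamic neurons is intended to reveal what happens when they become overactive. Over weeks, however, they can die, probably from excessive excitation. Obesity and lost daily rhythms may then be ascribed to signalling when they reflect destroyed tissue. More generally, removing a safeguard can change whether cells survive an experiment as well as how they behave in it.

Consider a worked case.

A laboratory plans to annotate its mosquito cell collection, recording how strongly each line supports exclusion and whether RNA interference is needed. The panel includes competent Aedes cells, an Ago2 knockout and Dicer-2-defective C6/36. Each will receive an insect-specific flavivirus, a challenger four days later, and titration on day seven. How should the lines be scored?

Two lines face an extended insult without their usual protection, so deterioration may be scored as function. RNA interference restrains the first virus much as inhibition restrains firing, although the injuries differ in mechanism. Without it, acute infection can be severely cytopathic. A ranking by titre reduction would probably put the sickest lines first and label their missing genes unnecessary.

Each score therefore needs two numbers. One is log10(challenge-only titre / pre-infected titre), obtained at matched density. The other is day-seven viability with the first virus alone, calculated as 100 × infected / mock MTT signal and supported by microscopy. Equal seeding and equal control titres cannot substitute for it. Wherever a deficient line is less viable than the competent one, enter "probable cell damage; requirement for the gene undetermined".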